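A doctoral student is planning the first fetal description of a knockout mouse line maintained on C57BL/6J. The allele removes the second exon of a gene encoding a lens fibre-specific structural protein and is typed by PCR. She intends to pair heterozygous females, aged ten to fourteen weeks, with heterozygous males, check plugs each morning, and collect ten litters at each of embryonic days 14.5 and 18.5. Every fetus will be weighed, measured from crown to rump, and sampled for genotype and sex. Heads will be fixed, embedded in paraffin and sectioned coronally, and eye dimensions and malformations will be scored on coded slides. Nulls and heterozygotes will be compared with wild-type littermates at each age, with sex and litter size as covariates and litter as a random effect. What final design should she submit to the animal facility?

A small or malformed eye in a null fetus need not come from the knockout. C57BL/6J mice have spontaneous microphthalmia and anophthalmia at a low frequency, more often in females and on the right side, and lens abnormalities can accompany them. That background should fall equally on all genotypes, however, and the design already includes wild-type littermates, recorded sex and coded scoring. An effect of the allele would appear as an excess over those littermates, so an occasional affected null is unlikely to mislead.

Developmental delay could also produce small eyes, but weight and crown-rump length would reveal it, while comparison within litters absorbs most of the uncertainty in conception time. Paraffin processing can shrink or crack lenses, particularly at day 18.5, and so imitate a fibre defect. Wild-type heads undergo the same processing and are read blind, which shows how much damage to expect from technique alone. Early loss of nulls could make the survivors look deceptively normal, though that is improbable for a lens-specific protein, and genotyping every fetus would expose a large deficit.

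Ten litters of about seven or eight should yield roughly 18 nulls, 18 wild types and twice as many heterozygotes at each age. That should detect differences of about one standard deviation in eye dimensions, although rare malformations could be missed. Both ages follow primary fibre elongation, so they suit the gene. Normal fetal lenses are quite possible, since some structural defects emerge only after birth, and that would still be a valid fetal description.

She should submit the design as proposed, with heterozygous crosses, ten litters at each of days 14.5 and 18.5, coded histology and the stated littermate analysis.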